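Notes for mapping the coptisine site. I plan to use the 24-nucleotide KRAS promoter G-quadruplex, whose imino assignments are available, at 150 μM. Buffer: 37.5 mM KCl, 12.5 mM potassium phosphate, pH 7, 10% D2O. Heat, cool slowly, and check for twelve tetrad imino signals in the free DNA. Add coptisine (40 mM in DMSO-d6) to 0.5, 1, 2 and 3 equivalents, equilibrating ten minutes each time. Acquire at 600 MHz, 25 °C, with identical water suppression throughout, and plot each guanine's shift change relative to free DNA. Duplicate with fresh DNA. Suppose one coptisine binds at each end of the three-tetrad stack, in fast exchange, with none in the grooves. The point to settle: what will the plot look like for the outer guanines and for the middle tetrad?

Each tetrad guanine gives one hydrogen-bonded imino signal, at roughly 10.5 to 12 ppm, which reports on its immediate surroundings. A flat aromatic ligand stacked on a tetrad shields the protons beneath it through its ring current, moving them upfield. This effect falls steeply with distance, so it is much weaker at the middle tetrad, about 3.4 Å further away. In fast exchange, each signal appears at the population-weighted average of its free and bound positions, so the assignments can be followed through the titration.

DMSO is added along with the ligand and could in principle shift the signals itself. Three equivalents is 450 μM, however, which from a 40 mM stock means only about 1.1% DMSO and a similarly slight dilution. That should leave the fold intact in this potassium buffer, and any solvent shifts will be small beside those from stacking. It will not change the pattern.

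The plot should therefore show the largest changes for the eight outer guanines, four in the 5′ tetrad and four in the 3′ tetrad. These will be mostly upfield, roughly one to several tenths of a ppm by 3 equivalents. They will be unequal, because coptisine covers only part of each tetrad and the flanking bases rearrange around it. The four middle guanines should move distinctly less, though not by zero, since they feel weaker ring currents from both ends and small structural adjustments.

Plotted in sequence order, each run of three guanines should read roughly large, small, large. The peaks will move progressively, perhaps with some broadening, without separate free and bound sets. Changes should begin to level off beyond 2 equivalents if binding is tight, or still be growing at 3 if it is weaker. Both ends moving more than the middle is the expected signature of stacking on the two outer tetrads.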